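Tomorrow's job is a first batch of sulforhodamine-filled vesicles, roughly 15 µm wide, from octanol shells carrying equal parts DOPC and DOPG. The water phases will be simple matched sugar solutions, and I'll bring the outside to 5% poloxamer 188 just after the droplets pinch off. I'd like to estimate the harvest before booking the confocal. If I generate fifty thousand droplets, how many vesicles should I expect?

Counting departing oil drops is the natural first estimate, but that includes droplets that burst. With no glycerol and 5% poloxamer, I could harvest almost nothing. Since experience varies from lab to lab, I'll get my number from two membrane-labeled pilots, dosed alike to 5% and 0.1% w/v. Only oil-free vesicles holding dye count toward the harvest; capped ones get listed separately. If just the stronger dose bursts them, I'll use the full salt-free 0.1% recipe without downstream dosing, and slow the confined flow to about 1 mm/s if separation stalls.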